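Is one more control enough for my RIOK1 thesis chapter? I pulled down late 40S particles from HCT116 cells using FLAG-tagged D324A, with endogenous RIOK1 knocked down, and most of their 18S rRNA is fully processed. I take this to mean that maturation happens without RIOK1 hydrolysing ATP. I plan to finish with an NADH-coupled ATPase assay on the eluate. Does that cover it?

Such pull-downs can arise when a mutant splits one ATP, allows processing and stays trapped on the finished subunit. Cryo-EM density suggests that D324A does retain ADP and a phospho-aspartate. Your coupled assay sees only released ADP, so it could be flat either way. Start instead with uncleaved particles from RPS26-depleted cells. Run a single turnover with alpha-labelled ATP, denature, and count total ADP against a RIOK1-free control. Also compare processing with buffer, ATP and AMP-PNP. Stimulation by the analogue suggests that binding suffices, whereas your pull-down leaves one hydrolysis event possible.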